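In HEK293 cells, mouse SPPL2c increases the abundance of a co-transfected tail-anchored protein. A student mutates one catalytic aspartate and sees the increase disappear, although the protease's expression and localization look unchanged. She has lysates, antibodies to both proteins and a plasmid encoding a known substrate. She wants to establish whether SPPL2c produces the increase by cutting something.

**Would mutating the other aspartate settle it?**

No. Both residues can also be needed to bind and protect an uncleaved partner, so either mutation may remove two functions.

**What should she add?**

She needs a PAL-motif mutant, which keeps both aspartates. She should verify that it cannot cut her known substrate, then compare target abundance and co-immunoprecipitation across all constructs.

**Which outcome would favor protection?**

The inactive PAL mutant would still bind the target and raise its level, while aspartate mutants would do neither. The increase would then be occurring without cleavage.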